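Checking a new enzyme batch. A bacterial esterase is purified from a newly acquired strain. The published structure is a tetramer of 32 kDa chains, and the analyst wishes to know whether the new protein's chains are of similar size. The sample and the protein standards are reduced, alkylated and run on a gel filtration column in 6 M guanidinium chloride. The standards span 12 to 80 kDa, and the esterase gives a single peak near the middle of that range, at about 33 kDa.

Column masses mislead when a folded protein differs in shape from the standards, or when its subunits associate and separate during the run. A native peak can then match the crystal's subunit count by coincidence, and a strain-specific disulfide can change the assembly altogether. Such cases require sequence and redox checks and shape-independent masses at several concentrations.

Here, however, the sample and standards were all reduced, alkylated and run in 6 M guanidinium chloride. They travel as separate unfolded chains, whose size follows their length in the same way, so the ordinary calibration applies.

For each standard, calculate Kav = (Ve − V0)/(Vt − V0), where Ve is the elution volume, V0 the void volume and Vt the total bed volume. Plot Kav against the logarithm of chain mass, fit the linear region and interpolate the unknown. The result of about 33 kDa agrees with 32 kDa within the precision of the column. Report that the chains are of the expected size, stating the denaturing conditions. No further measurement is needed to answer this question.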